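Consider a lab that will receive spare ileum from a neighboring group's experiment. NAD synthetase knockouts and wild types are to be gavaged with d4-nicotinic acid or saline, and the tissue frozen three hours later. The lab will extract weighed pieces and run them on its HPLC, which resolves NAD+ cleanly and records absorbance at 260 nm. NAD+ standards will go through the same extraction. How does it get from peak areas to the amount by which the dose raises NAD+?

Begin with what the tissue contains. Let U be the amount of unlabeled NAD+ in the extracted portion and L the amount carrying deuterium. The whole pool is N = U + L.

In synthetase-null small intestine, labeled nicotinic acid raises U. That causes trouble when a mass spectrometer is used to count L alone. This lab detects by absorbance, however, and both forms absorb essentially alike and are integrated as one NAD+ peak. The ordinary calculation therefore applies, as follows.

1. Absorbance is proportional to concentration over the working range. With fixed extraction and injection volumes, the peak area is A = kU + kL + b, where k is the response per nanomole and b is the intercept.

2. Collecting terms gives A = kN + b. The division between U and L has dropped out, so the area is the same however the molecules came to be there.

3. Fit a line to the standards' areas against their known starting amounts. Its slope is k and its intercept is b.

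4. Invert that line for each sample to obtain N = (A − b)/k.

5. Divide by the mass of tissue extracted, m, to obtain the content C = N/m. For example, 600 µL of a 50 mg/mL homogenate represents 30 mg.

6. Saline animals estimate the content without treatment. Within one genotype, the effect of the dose is therefore Δ = mean C(dosed) − mean C(saline).

7. The groups contain different mice, so the variances of their means add. The standard error is SE = √(s₁²/n₁ + s₂²/n₂), where s is each group's standard deviation and n its number of mice. The 95% confidence interval is Δ ± t × SE, using Welch's degrees of freedom for t.

Report Δ and its interval for each genotype, in nanomoles per milligram, as the change in ileal NAD+ produced by the dose.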